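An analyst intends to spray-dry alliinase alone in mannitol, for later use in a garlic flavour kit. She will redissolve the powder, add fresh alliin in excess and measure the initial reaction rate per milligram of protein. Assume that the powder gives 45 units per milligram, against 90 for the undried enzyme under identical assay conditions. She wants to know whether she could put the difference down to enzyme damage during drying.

1. When is it a mistake to blame the enzyme for a low result?

It is a mistake when alliinase and alliin are co-dried in maltodextrin at equal flows with the enzyme in the inner channel of a three-fluid nozzle. Allicin yield then drops by over a fifth for want of usable alliin, and new enzyme does not restore it. That case calls for alliin inside and alliinase outside.

2. Could missing substrate explain this analyst's reading?

No. Her powder never contains alliin, and the assay supplies a fresh excess. The rate per milligram of protein therefore reflects how much enzyme still works. Retained activity is 45 ÷ 90, or 50%, and the usual interpretation of enzyme damage is correct.

3. What should she report and do next?

She should report that drying inactivated half the alliinase, which is about what to expect in mannitol. The enzyme keeps nearly full activity through mild conventional spray drying in maltodextrin, so she should use that carrier for the kit.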